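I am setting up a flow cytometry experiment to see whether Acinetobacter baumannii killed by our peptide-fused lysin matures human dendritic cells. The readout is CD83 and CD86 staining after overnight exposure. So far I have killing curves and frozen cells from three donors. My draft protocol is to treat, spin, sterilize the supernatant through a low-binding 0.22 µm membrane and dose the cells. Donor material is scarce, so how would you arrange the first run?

Make unfiltered material your main condition. Cationic lysins are thought to bind lipopolysaccharide, peptidoglycan and DNA into aggregates, which even a low-binding membrane would stop by size. Your dendritic cells could then stay immature simply because the stimulus never reached them.

1. Choose a treatment from your killing curves that leaves no survivors, and apply it to washed bacteria in endotoxin-free buffer.
2. Save some whole lysate, since spinning could also remove activity. Divide the supernatant and filter just one half.
3. Spread 100 µL of each preparation on agar with the lysin neutralized. Proceed only if nothing grows after at least overnight incubation at 37°C.
4. Expose each donor's cells to all three preparations, plus buffer, lysin alone and a known agonist. Include a viability dye.
5. Subtract the buffer signal and compare preparations within each donor. Wherever processing lowers the markers, trust the less processed sample.

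Support for this precaution comes from a single enzyme and strain in a reporter assay, so let your paired halves show whether it matters here.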